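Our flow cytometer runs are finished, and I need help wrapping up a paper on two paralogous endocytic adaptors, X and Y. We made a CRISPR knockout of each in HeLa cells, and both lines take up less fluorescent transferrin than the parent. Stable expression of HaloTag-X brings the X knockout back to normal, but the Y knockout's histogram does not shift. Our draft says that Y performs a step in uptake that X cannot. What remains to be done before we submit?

Submitting now could assign Y a unique step that native X performs perfectly well. HaloTag might weaken X just enough that it still fills its own vacancy but cannot fill Y's. Full recovery of the X knockout leaves that possibility open, so the essential experiment is untagged X in the Y knockout.

Prepare untagged X and Y, made guide-resistant if Cas9 persists, in vectors expressing a free fluorescent marker distinguishable from your transferrin dye. Transduce both knockouts with marker alone, X, Y or HaloTag-X. Use an anti-X immunoblot to compare tagged and untagged doses. Gate on expressing cells and compare median uptake with parental and marker-only cells, interpreting each knockout separately.

Recovery with untagged X means that it can replace Y for uptake at that abundance. Your claim gains support if adequately expressed, untagged X corrects only its own knockout while Y corrects the Y line. The two forms may well agree, as little is known about how frequently they diverge. Meanwhile, say only that the fusion failed and native X is untested.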